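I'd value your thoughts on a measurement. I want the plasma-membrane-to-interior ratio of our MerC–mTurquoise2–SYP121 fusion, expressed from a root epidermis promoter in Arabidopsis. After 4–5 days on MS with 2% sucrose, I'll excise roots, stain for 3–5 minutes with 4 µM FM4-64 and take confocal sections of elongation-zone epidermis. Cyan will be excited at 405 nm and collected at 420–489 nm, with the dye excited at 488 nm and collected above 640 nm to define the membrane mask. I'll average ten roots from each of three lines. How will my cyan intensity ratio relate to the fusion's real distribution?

SYP121 is a tail-anchored syntaxin, with its amino-terminal portion in the cytosol, so mTurquoise2 attached on that side should face the cytosol both at the plasma membrane and on endosomes or the Golgi. Each fluorophore contributes about the same signal wherever it sits, as long as its surroundings don't quench it.

That makes me think about pH, because a fluorescent protein that went dark in acidic compartments would make the interior look emptier than it is. Here, though, the tag mostly sees near-neutral cytosol, and mTurquoise2 has a pKa of roughly 3. Even fusion delivered to a vacuole at around pH 5.5 would lose little brightness to acidity, so that won't skew the ratio.

Then there's the mask. FM4-64 is eventually endocytosed, but after 3–5 minutes it overwhelmingly marks the plasma membrane, and if you image promptly, any early puncta are easy to distinguish from the outline. Its emission lies far beyond your 420–489 nm window, so it won't add to the cyan. The 405 nm line is off the excitation peak for mTurquoise2, but that lowers both sides of the ratio equally. The epidermis is also the outermost layer here, and both regions lie in the same section, so attenuation is small and shared.

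I'd therefore expect your background-subtracted cyan ratio to track the fusion's real distribution well, with higher values meaning greater plasma membrane enrichment. As with any confocal ratio, it compares mean signal at optical resolution, rather than giving the percentage of molecules in each pool. Keep the mask width fixed, avoid saturated pixels and define the interior consistently, leaving out the vacuolar lumen if you want membrane relative to cytoplasm. Average the ten roots within each line and report the three line means.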